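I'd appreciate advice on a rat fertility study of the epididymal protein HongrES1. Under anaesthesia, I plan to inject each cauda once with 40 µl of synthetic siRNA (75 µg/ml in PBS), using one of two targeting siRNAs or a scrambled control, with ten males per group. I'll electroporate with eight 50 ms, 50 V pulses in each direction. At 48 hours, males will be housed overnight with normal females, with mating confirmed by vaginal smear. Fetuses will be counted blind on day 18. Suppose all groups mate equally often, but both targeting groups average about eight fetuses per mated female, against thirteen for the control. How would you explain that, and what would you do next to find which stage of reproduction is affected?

Anaesthesia, injection pressure, PBS and electrical pulses could injure the duct or stored sperm. However, the scrambled group shares all of these, and thirteen fetuses is a normal litter, so handling is unlikely to explain a loss of five. The RNA could also cause sequence-dependent inflammation or off-target silencing, but two different sequences producing the same deficit make that unlikely.

Rapid siRNA clearance is another possibility. Free RNA disappears quickly, but RNA loaded into the silencing complex generally acts for days in slowly dividing epithelium, covering mating at 48–60 hours. Recovery would also shrink the difference rather than create it.

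The likeliest explanation is that HongrES1 knockdown impairs sperm function, lowering fetal yield by about 38%, plausibly through mistimed capacitation. Next, knockdown should be confirmed in caudal tissue and on sperm at 48 hours, alongside histology, sperm counts, motility and capacitation. Failed pregnancies should be separated from smaller litters. Fresh matings can then provide oviductal sperm counts, pronuclear eggs on day 1 and blastocysts around day 5. Few oviductal sperm would indicate impaired delivery or transport, while unfertilised eggs despite normal arrival would indicate fertilisation failure. Comparing corpora lutea, implantation sites and live fetuses will separate losses before and after implantation.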